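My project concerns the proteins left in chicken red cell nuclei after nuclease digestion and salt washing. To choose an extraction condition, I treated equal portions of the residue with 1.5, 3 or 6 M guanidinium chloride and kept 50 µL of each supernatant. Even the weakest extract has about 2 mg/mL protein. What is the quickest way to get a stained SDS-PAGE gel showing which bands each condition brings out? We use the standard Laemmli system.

Extracts like yours arise because stubborn nuclear proteins need a strong denaturant to dissolve, and that denaturant travels with them into the wells. There, guanidinium precipitates the detergent, while differing salt levels make lanes run unevenly. Desalting seems compulsory, but the following is usually quicker.

1. Match the extracts at 3 M. The 1.5 M tube takes 15 µL of 8 M guanidinium chloride, the 6 M tube takes 50 µL of water, and the third stays unchanged. Plan to load the same proportion of each.
2. Add 5 µL of 5× Laemmli buffer per 20 µL, boil, and load right away.
3. Hold at 80 V until you see both a deposit in the wells and dye within the stacking gel. Rinsing sooner can wash protein out.
4. Turn off the supply, wash the deposit away, and put new running buffer in the gel compartment.
5. Run to completion and stain with Coomassie.

Expect usable bands despite the deposit. Evidence on losses is lacking, so test a familiar protein mix with and without guanidinium at opposite ends of the gel.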